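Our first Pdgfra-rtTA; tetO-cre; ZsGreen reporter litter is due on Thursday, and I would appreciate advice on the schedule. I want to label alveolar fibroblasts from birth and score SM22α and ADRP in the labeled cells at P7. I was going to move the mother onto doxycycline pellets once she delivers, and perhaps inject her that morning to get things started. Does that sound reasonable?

Inject the pups instead. Whether you feed or inject the mother, the drug must pass through milk, which probably delivers too little for good labeling.

On the day of birth, weigh every pup and give it doxycycline once, intraperitoneally, at 100 mg/kg. With 10 mg/mL in sterile saline, a 1.3 g pup gets 13 µL. Start the mother on 625 mg/kg pellets that day and continue through P7.

The size of the gain is poorly documented, so check what fraction of PDGFRα-positive cells carry ZsGreen in this litter.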